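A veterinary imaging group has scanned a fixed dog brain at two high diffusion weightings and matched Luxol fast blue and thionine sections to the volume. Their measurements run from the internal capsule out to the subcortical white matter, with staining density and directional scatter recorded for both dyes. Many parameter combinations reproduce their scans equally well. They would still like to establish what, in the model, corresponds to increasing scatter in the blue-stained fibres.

Start from how a voxel generates signal. With axonal fraction f, orientation coherence P, and compartment responses A (axonal) and E (extra-axonal), each shell gives

S₀ = fA₀ + (1−f)E₀,

S₂ = P[fA₂ + (1−f)E₂].

Reducing either P or f shrinks S₂, but only f enters S₀. Now let anatomy choose the voxels. As scatter s rises, packing commonly drops, so across the sample

dS₀/ds = (A₀−E₀)·df/ds.

This is nonzero, and no change in P can reproduce it. Even a modest value can thus make a scatter-only analysis strongly favour exchanging axons for extra-axonal water.

To cancel that term, compare voxels at equal density. Regress S₀ and S₂ on a constant and all four centred histological measurements at once. Form Δy from the scatter coefficients times the 0.1th to 99.9th percentile span, resampling voxels for its covariance C. Obtain each candidate's derivative mean μ and covariance Σ from simulations at the fitted baseline. Rank candidates by N(Δy; aμ, a²Σ + C), integrated over a in both directions.

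Stains miss unmyelinated axons, and experimental support is slight, so verify the winner by overlaying predicted and observed changes.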